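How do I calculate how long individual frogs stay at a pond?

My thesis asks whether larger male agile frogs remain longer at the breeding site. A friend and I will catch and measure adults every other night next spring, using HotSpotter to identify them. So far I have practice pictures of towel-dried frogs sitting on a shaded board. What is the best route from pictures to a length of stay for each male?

**Best answer**

Matching software cannot tell a pigment spot from the shadow of a skin bump, and frogs have such shadows even when dry and shaded. Your sitting animals are also hiding their leg bars. Every missed match can split one long stay into two short ones, so change the photography first.

The big improvement is to have your friend hold each frog underwater. Water takes away most shadows and glare, and holding displays the legs consistently. With free swimmers, expect the top suggestion to miss something like one recapture in five.

1. Give the frog a rinse elsewhere, then move it to a plain tray with enough clean, amphibian-safe water to cover it. Change that water when you see grit or bubbles.
2. Your friend grips the ankles lightly, dips the frog briefly with its back up, and eases the legs backwards. Avoid twisting them, pulling them straight or covering the lower-leg pattern.
3. Put up an umbrella, disable the flash and let the ripples settle. Photograph the whole frog square on.
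4. Pick the best shot and use the most revealing of a few stored exposure curves, as skin tone changes.
5. Turn every image the same way and select the complete body and legs. Stray fingertips are preferable to lost markings.

This has only been established indoors, within seasons, in one population, so check yours. Search confirmed recaptures against a full-sized catalogue containing one correct partner each. Divide the number ranking worse than 1, 10 and 20 by the pairs searched, and choose your shortlist length accordingly. Look for shadow or background features in the misses, and slip in unmatched frogs to catch wrongful acceptances. When your friend is away, photograph frogs loose in water and examine at least ten suggestions.

Then subtract each male's first capture date from his last. That gives his minimum stay, and a capture–recapture model can allow for nights when he went uncaught.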